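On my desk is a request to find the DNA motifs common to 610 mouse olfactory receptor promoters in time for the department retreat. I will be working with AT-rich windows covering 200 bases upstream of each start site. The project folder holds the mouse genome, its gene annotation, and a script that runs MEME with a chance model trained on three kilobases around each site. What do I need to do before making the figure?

Most people would run the script and draw the top hits. That would leave out the homeodomain motif, which MEME misses in mouse olfactory receptor promoters when the background comes from surrounding DNA. The likely reason is that AT-rich sites look ordinary in AT-rich company. With a background from promoters across the genome, homeodomain-like motifs do emerge.

I'll drop near-duplicates and put a portion of the promoters aside now, since testing on the discovery set would inflate significance. On the remainder, I'll run the script with a second-order local model, then change only the background to one built from 1-kb promoters genome-wide. Next I'll mask the strongest motif and the TATA boxes and search again. If a known motif never turns up, I'll scan with its published binding matrix.

An AT-rich newcomer then faces two hurdles. It must score better than it does when I repeat the same search on a few shuffles preserving dinucleotide frequencies. It must also be commoner in the set-aside promoters than in their own shuffles. Only newcomers clearing both go into the figure.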